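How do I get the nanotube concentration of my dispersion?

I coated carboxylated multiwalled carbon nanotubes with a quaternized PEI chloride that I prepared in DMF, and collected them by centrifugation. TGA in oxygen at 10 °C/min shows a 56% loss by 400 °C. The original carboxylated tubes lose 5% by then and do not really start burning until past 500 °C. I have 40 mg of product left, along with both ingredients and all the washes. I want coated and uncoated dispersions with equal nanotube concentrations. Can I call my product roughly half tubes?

Those curves cannot tell you that. With a polyamine on their surface, oxidized tubes apparently burn in the same range as the polymer, even though they are stable there alone. Part of your 56% may well be nanotubes. Subtracting the blank can still leave the polymer content two to three times too high, and your coated dispersion would then contain more tubes than you intended. A polymer-only run will not help, because the effect needs both components together.

Use nitrogen as the marker for your coating.

1. Wash the product until free polymer and DMF are gone, and dry it thoroughly. Leftover DMF contains nitrogen and would count as coating.
2. Send replicate portions of the product, the original carboxylated tubes and your quaternized PEI chloride for CHN analysis. Do not use the value for ordinary PEI, since the added groups and chloride lower the nitrogen percentage.
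3. Confirm that the product's nitrogen exceeds that of the tubes by much more than the replicates differ.
4. Work out polymer wt% = 100 × (N_product − N_tubes)/(N_polymer − N_tubes).
5. Subtract this from 100 to get the tube content. If, purely for illustration, the nitrogen values were 2.4% for the product, 0.2% for the tubes and 9.0% for the polymer, you would have 25% polymer. You would then weigh 13.3 mg of product to get 10 mg of tubes.
6. Go back to your TGA curve. A loss far above the calculated polymer plus the small bare-tube contribution points to early burning.
7. For an independent estimate, assay the polymer in the supernatant and all the washes, and deduct it from what you added.

The calculation takes bound polymer to have the same composition as neat polymer, and it becomes less precise if the tubes are already rich in nitrogen. Also, early burning has been inferred for only a narrow range of materials, so do not just divide your TGA number by an assumed factor. Steps 6 and 7 will show how far off it is for your batch.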